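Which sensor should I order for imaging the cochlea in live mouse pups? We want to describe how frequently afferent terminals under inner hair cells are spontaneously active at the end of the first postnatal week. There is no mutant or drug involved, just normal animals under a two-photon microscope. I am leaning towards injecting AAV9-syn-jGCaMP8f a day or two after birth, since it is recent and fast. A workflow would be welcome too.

Your schedule gives the virus only about six days to fill very small terminals with indicator, and you want an absolute rate. A faint terminal yields few photons, so its weaker transients go undetected however good the sensor is. You could end up with a tenth of the frequency that a transgenic would show, with many active terminals scored as silent.

Order mice instead: either Snap25-GCaMP6s, or NeuroD1-Cre crossed to a Cre-dependent GCaMP6f line. Maximum titre is no dependable remedy, good antibody staining does not prove usable live signal, and counting only labelled terminals still leaves their events missing.

Here is the workflow.

1. Make the apical bone window without tearing the duct's membranes, or supporting-cell waves will become larger and longer.
2. Collect five minutes or more per field. Cover both faces of the hair cells, as pillar terminals are more active than modiolar ones.
3. Swap out frames blurred by breathing, keeping the time base. Register the movie and interpolate traces over those moments.
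4. Run a top-hat filter and Voronoi-Otsu labelling on the mean image. Give each terminal to its nearest hair cell, breaking ties by trace correlation.
5. Work out ΔF/F0 = (F − F0)/F0 using baseline F0. A peak counts if it tops twice the trace's SD and its width at half maximum exceeds 200 ms.
6. Divide by minutes recorded. When pooling by hair cell, treat peaks within one second as one event. Quote active fractions among visible terminals, along with duration.
7. Look for roughly four terminals per cell in a plane and one to two pooled events a minute. If you fall far short, plot rate against brightness and noise.

Low expression is the likely culprit, though the evidence is slim and other differences have not been excluded. Another vector might do well, which you can establish by imaging it alongside a transgenic. Your proposed virus suits questions such as whether a knockout eliminates activity, provided both groups are injected identically.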